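A template-switching assay is meant to count how often a reverse transcriptase jumps from its starting template to a second one, the acceptor. Products are scored by length on a gel. However, jumps to another copy of the starting template can give the same length, inflating the count until sequencing tells the products apart.

Whenever two products share a measurement, the expected one tends to get the credit for both.

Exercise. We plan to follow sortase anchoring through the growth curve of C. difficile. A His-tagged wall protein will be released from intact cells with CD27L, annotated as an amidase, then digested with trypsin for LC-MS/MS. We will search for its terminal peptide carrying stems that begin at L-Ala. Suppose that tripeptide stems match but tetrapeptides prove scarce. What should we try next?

Solution. Like the gel, this search names a product from its size and our expectations. The tripeptide corresponds to the acceptor product, and its double is a tetrapeptide missing the first alanine. Each contains one Ala, one Glu and one meso-diaminopimelate (mDAP), adding 372.164 Da. We could therefore be counting the missing tetrapeptides as tripeptides.

Anchors released from intact C. difficile with CD27L can indeed begin at D-Glu, although whether CD27L or a cellular enzyme makes that cut is unknown. The lone alanine is most likely C-terminal.

Before preparing more material, repeat the search with trimmed stems, including additions of 301.127, 358.149 and 372.164 Da. Then inspect the fragments. Loss of Glu (129.043 Da) with alanine retained puts Glu first, and loss of 89.048 Da puts alanine last. A true tripeptide should instead lose 71.037 and 200.080 Da. Assign the cut only when several ions agree.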